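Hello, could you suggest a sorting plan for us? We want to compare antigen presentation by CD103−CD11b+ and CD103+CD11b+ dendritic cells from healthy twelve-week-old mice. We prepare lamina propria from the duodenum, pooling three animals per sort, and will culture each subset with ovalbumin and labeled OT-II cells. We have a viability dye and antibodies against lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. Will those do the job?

Most people would exclude CD64+ macrophages and sort the remaining dendritic cells by CD103 and CD11b, and for your preparation that is the right approach.

It falls short in mouse colon, where roughly 30% of the CD103−CD11b+ gate is CD14+. That portion combines CD26+ dendritic cells with CD26− macrophages lacking CD64, F4/80, CD88 and CX3CR1. Colon sorts therefore need both CD14 and CD26, because CD64 misses those macrophages and a CD14 dump removes real dendritic cells. You are working with healthy duodenum, and the small intestine has essentially none of either CD14+ population. Your antibodies are sufficient.

Select live, lineage-negative CD45+MHCII+ singlets and exclude Ly6C+ and CD64+ cells. Gate on CD11c+CD24+, then collect the CD103−CD11b+ and CD103+CD11b+ subsets into separate tubes. Rerun a little of each to check purity. Plate equal numbers with the same amounts of ovalbumin and OT-II cells, include wells without antigen, and compare T cell proliferation. Treat each independently sorted pool as one biological replicate.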